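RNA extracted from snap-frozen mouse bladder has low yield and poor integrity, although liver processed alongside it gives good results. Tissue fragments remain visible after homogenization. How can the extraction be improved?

Incomplete disruption is the most likely cause. Bladder is tough, elastic and rich in collagen, so a treatment that disperses liver leaves pieces in which RNA stays trapped and degrades as they thaw. The good liver RNA suggests that your reagents are fine.

Pulverize the bladder while it is frozen, using a tissue crusher or small mortar chilled in liquid nitrogen, and tip the powder straight into 1 mL of TRIzol. Don't let it thaw for weighing or trimming. Follow with a rotor-stator for two or three 20 second bursts, or a bead mill with a 5 mm steel bead for two 2 minute runs at 25 to 30 Hz, cooling between runs. Fine glass beads do little to this tissue. Aim for no visible pieces, then spin at 12,000 g for 5 to 10 minutes at 4°C to remove insoluble matrix.

Add 200 µL of chloroform to the supernatant and separate the phases. Mix the aqueous layer with an equal volume of 70% ethanol, load it onto a silica column, treat with DNase, and elute in 30 µL. If you prefer to avoid phenol, use a fibrous tissue kit with proteinase K, which digests the proteins that clog ordinary columns.

If yield improves but integrity stays poor, the damage probably happened at collection. Take the bladder first, empty and blot it, and freeze it within a minute or two. To check, split a fresh bladder, mince and homogenize half immediately in TRIzol, freeze the other half, and extract both alongside a stored sample. If only the stored sample is poor, blame the earlier collection or storage. If both frozen samples are poor, suspect thawing during processing. RNAlater-ICE overnight at −20°C helps with that, as it lets you mince previously frozen tissue safely.

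Expect far less RNA than from liver, roughly 5 to 20 µg per bladder, and aim for a RIN above 7. Irreplaceable degraded samples may still suit short-amplicon qPCR or rRNA depletion sequencing.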